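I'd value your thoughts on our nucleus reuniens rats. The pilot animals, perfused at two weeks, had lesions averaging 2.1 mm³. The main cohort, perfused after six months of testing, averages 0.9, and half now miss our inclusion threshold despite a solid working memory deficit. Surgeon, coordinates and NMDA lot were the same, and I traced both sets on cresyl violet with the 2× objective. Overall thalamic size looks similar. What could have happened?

Most likely your tracing is missing more of the damage in the older lesions. At 2× on cresyl violet you largely follow gliosis, which is dense at two weeks but fades over months, so the same neuronal loss can look half the size or less. This doesn't hold everywhere, so check by staining spare sections from both cohorts for NeuN and outlining the neuron-free zone. If the gap closes, the stain was responsible. Without spares, recheck the borders at 20× to 40×.

The lesions may also have shrunk as debris cleared and the scar contracted. Losing a cubic millimetre would barely change overall thalamic size.

So also measure surviving reuniens, blind, at matched levels in both cohorts, relative to age-matched controls. Similar sparing points to tracing or shrinkage, whereas more surviving neurons would suggest weaker lesions, perhaps from ageing NMDA solution.

Don't exclude anyone on a threshold derived from two-week tissue. Redefine it as percentage of reuniens lost, ideally on NeuN, without reference to behaviour, and report the results under both criteria.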